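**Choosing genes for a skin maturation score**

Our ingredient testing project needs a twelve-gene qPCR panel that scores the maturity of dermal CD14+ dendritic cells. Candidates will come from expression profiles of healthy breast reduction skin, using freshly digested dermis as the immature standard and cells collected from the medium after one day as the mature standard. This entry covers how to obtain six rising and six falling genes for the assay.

Most people would first sort all CD14+ cells and take the largest fold changes. That panel would partly measure macrophage content. Even without autofluorescent cells, the digest holds CD1c− macrophages alongside CD1c+ dendritic cells, and essentially only the latter emigrate. Macrophage genes would crowd the list of falling candidates.

1. **Pilot the digestion with a tested type IV collagenase.** Your markers must survive, and the target cells are few.
2. **Select live CD45+HLA-DR+CD3−CD19− singlets, then drop autofluorescent and XCR1+ events.** This clears away lymphocytes, autofluorescent macrophages and cDC1.
3. **Sort CD14+CD1c+ cells for both standards.** This step matters most, because it makes both ends of the score the same subset. Do not discard all CD1c+ events as cDC2, which are CD14−, or you will lose the migrating population.
4. **Run fluorescence-minus-one controls on each preparation.** Culture dims CD1c a little, so weak positives belong in the gate.
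5. **Profile CD14+CD1c− digest cells too.** Falling candidates that match this macrophage reference suggest contamination.
6. **Digest the leftover explants, and culture each fresh subset for a day.** CD1c− cells should stay in the tissue, be rare among emigrants and remain CD1c−. Support for this is limited and findings vary between labs, so establish it here.
7. **Check phenotype without gating on it, because it shifts in culture.** Fresh targets should show high CLEC5A, no surface DC-SIGN and less Siglec-1 than macrophages. Emigrants should gain CD80 and CD86, but may lack surface CD83.
8. **Rank genes from the matched standards.** Choose six in each direction that change consistently across donors, and confirm them by qPCR on cells sorted the same way.

The score may still reflect other effects of culture, and digestion can raise its baseline by inducing maturation transcripts. Revalidate it before using inflamed skin.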